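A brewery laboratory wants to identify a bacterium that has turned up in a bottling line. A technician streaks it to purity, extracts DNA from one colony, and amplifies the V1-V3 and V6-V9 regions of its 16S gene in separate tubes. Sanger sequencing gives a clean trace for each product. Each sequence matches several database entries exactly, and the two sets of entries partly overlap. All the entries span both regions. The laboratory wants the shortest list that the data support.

Keep the entries that appear in both sets. Adding a region can lengthen a candidate list when a mixture model fits read counts from a community, because uneven amplification and erroneous reads can draw in extra references. That situation calls for comparing the joint fit with a fit of each region alone.

Here, one purified colony gave two clean sequences, and no abundances are being fitted. Requiring an exact match to both can only preserve or shorten either list. Report the shared entries as the candidates these regions cannot tell apart.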